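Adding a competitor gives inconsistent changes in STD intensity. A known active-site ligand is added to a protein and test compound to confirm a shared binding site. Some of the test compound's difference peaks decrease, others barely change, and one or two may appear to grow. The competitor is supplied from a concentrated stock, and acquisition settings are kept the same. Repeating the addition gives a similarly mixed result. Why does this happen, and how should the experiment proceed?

The likeliest cause is overlap. The competitor binds and gives its own STD signals, so wherever these fall beneath test compound peaks, they mask a decrease or produce apparent growth. Record the competitor with protein alone, overlay the spectra, and use only test compound peaks that are clear of it. If those all fall by a similar fraction, you have ordinary competition.

Next, suspect the stock. DMSO or a pH change can alter binding and move peaks across fixed integration limits, while added volume dilutes everything. Look for shifts in the reference spectra, and add the same volume of blank solvent to a fresh sample. Match the stock's pH, keep DMSO constant and preferably below 5%, and reshim after each addition. Always compare fractional STD, meaning the difference integral divided by its own reference integral.

Check linewidths too. Protons broadened by exchange between free and bound states sharpen on displacement, so their difference peaks can hold steady or grow. Overlay unfiltered reference spectra from before and after the addition with the free compound's. Lines that sharpen toward their free width support competition, but leave them out of the STD comparison.

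If clean peaks still disagree, run both compounds together without protein. Any STD there points to direct irradiation or aggregation, so move the saturation frequency further from the ligand signals or lower the concentrations. If that control is blank, the test compound may also bind a second site or stick nonspecifically, leaving a residual STD with a different pattern. Lowering its concentration favors the tighter site.

For the next attempt, start with about 10 to 20 µM protein, 0.5 mM test compound and 1 to 2 seconds of saturation. Titrate the competitor until its concentration divided by its Kd is roughly ten times the corresponding ratio for the test compound, keeping it in excess over protein too. Run the starting sample twice so you know how large a change is meaningful. A progressive, uniform fall supports a shared site, although allosteric competition can look the same, while a plateau well above zero suggests additional binding elsewhere.

If overlap leaves nothing to measure, use a different competitor or STD-TOCSY. Competition by ITC or an active-site mutant would give independent confirmation.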